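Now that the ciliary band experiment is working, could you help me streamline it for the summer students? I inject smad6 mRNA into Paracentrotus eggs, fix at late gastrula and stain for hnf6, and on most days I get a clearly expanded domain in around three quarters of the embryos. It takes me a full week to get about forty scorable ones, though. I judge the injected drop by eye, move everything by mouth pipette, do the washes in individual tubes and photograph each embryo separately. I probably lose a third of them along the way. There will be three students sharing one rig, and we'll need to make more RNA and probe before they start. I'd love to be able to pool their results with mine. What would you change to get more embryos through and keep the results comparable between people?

I'd tackle injection dose first, then handling losses. Below roughly 180 µg/ml, smad6 mRNA blocks BMP and expands hnf6 dorsally. Above roughly 220 µg/ml, it also suppresses Nodal targets and hnf6 fills the ectoderm, so drops judged by eye could mix two phenotypes.

1. Calibrate each needle by measuring drops in oil with a graticule. Include fluorescent dextran and select evenly labelled embryos.
2. Make one batch each of mRNA and probe for the summer, test against your current stocks, and aliquot. Those limits can shift, so titrate the mRNA. For BMP inhibition alone, choose a dose that removes dorsal msx but preserves the Nodal target chordin in mesenchyme blastula in situs.
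3. Wash in mesh-bottomed baskets in 24-well plates, and transfer with hand pipettes and BSA-coated tips.
4. Rotate students through rowing eggs, injecting and sorting. Bank fixed embryos in methanol at -20°C for combined staining.
5. Photograph fields of embryos and score coded images against agreed examples of normal, dorsally expanded and ectoderm-wide hnf6.

Have everyone inject their own sibling controls and fix by stage. Start with all four of you injecting one cross, and pool once your hnf6 categories and chordin staining agree, recording the operator and treating each cross as a replicate.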